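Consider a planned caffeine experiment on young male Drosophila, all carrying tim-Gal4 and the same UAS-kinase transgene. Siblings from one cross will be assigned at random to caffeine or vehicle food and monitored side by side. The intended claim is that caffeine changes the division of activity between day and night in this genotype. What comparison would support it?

In young males, tim-Gal4 expression of even an unrelated protein shifts day/night activity. Attributing a shift to the kinase would thus require driven reporters, since parental controls miss this effect.

Here, however, randomized siblings share their transgenes and background. Write the vehicle mean as B, which includes any generic shift, and the caffeine mean as B + C. Subtraction leaves C, the drug's effect in this genotype, which is all that is claimed.

Calculate (D − N)/(D + N) from each fly's mean day and night activity, and compare caffeine with vehicle as planned.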